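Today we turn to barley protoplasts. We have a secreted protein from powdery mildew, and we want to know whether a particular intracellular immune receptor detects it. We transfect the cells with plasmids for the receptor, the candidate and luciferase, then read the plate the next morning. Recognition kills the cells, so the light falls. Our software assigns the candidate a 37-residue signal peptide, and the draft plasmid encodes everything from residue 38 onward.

A bright well could make you discard a protein that the receptor really detects. Such a long prediction may overshoot, removing residues needed for stability or recognition. Keeping just four more, or the entire signal peptide, can turn silence into a strong response. Yet other effectors work only once trimmed, and we don't know how common either failure is. So obtain the whole coding sequence and test versions beginning at residues 1, 21, 27, 33 and 38, each with a start codon. Reproducible, receptor-dependent dimming with any version is evidence of recognition.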